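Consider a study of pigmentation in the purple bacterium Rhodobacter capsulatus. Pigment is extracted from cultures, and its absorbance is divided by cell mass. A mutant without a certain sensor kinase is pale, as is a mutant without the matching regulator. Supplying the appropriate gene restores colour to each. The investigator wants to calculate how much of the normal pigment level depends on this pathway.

Let W be the wild-type level and S the loss caused by having no system. Let K and R be any additional losses caused by a lone kinase or lone regulator, perhaps through stray phosphorylation.

The kinase mutant retains the regulator, so it measures W − S − R. The regulator mutant measures W − S − K. Equal paleness therefore implies only that K equals R, and S could still be zero. Complementation removes both loss terms together and returns W whatever their sizes.

Deleting both genes eliminates K and R, giving D = W − S. The required quantity is thus S = W − D.

To obtain it, build an unmarked, in-frame double deletion. Extract it alongside the wild type, singles and complemented strains, using matched vectors, and calculate a confidence interval for W − D. A clear loss rescued by both genes establishes a requirement. An upper limit below the smallest meaningful loss shows dispensability under these conditions, although redundancy remains possible. Little is known about how often K and R matter, but subtracting each single from D estimates them, along with any construction artefacts.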